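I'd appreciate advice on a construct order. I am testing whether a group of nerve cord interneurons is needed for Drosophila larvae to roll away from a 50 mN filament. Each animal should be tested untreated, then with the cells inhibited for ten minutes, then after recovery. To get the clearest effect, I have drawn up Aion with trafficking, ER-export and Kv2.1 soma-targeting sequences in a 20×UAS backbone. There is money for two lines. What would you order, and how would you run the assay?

Order 5×UAS and 20×UAS versions at attP2, both without Syn21, and expect to use the weaker one. Improved trafficking means less expression is required. Driving it hard can depress rolling in unlit larvae, which spoils your untreated measurement. The mechanism is unknown and the evidence is narrow, so compare the lines yourself. Leave out Kv2.1, because its benefit in mammalian neurons cannot be assumed in larvae.

1. Rear both lines in darkness on retinal. Before any blue light, compare their rolling with parental and no-retinal controls. If either is impaired, rule out stray light, then set it aside however well it responds to illumination.
2. Activate with 30 seconds of 460 nm at 0.08 mW/cm². Dim light suffices because slowly closing channels accumulate in the open state.
3. Check in one batch that rolling is still clearly reduced at ten minutes. It need not vanish.
4. Check in another batch that an immediate reset with 595 nm at 7 mW/cm² restores it.

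Choose 20×UAS only if its baseline is normal and 5×UAS inhibits too little.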